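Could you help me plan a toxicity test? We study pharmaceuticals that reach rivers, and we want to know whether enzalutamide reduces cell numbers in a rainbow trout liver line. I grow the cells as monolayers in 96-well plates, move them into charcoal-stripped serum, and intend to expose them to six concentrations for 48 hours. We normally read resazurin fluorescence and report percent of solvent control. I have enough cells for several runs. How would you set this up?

A resazurin signal arises when living cells reduce the dye to fluorescent resorufin, so each reading is cell number multiplied by reduction per cell. A drug can move either factor. In hormone-deprived prostate cancer monolayers, enzalutamide and abiraterone acetate can push fluorescence above control while DNA and ATP remain flat or decline a little. This is known from one laboratory and may not carry over to trout, but such an effect could hide cell loss in your test.

Make DNA content or direct counts your main endpoint, and check the dye against it as follows.

1. Vary seeding density and dye incubation time to locate the linear range. Try 3% reagent for two hours first, bearing in mind that cool-grown fish cells may need longer.
2. Run solvent controls in complete and stripped serum. Compare treated wells with the stripped control, because the serum change can lower readings by itself.
3. Prepare wells containing drug and dye but no cells. These detect direct chemical reduction. Neither they nor an untreated standard curve can detect altered cell metabolism.
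4. At all six concentrations, measure fluorescence, DNA and ATP in matched wells, and examine the cells under the microscope. This is the step you can least afford to trim.
5. Subtract blanks, express each measurement as a fraction of solvent control, and calculate R = relative fluorescence / relative DNA. The percentage by which the dye overstates DNA-estimated cell number is 100 × (R − 1).
6. Repeat with independent cultures. If R is consistently above one, describe increased reducing activity per unit DNA. Report growth only when DNA or counts increase, and confirm any killing with a dedicated death assay.

If R stays close to one throughout, your usual readout is reasonable for this exposure. Check again whenever you change the compound or culture format.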